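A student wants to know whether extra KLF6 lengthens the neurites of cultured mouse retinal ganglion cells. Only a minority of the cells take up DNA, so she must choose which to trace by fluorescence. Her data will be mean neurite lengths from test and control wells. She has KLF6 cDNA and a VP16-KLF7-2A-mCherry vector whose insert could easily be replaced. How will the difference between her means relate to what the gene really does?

Leave KLF6 untagged, and deliver the fluorescent marker on a second plasmid. The reason follows from what goes into the mean.

Let C be control length and E the length added by native KLF6. Suppose a fraction p of fluorescent cells express the test construct, which retains a fraction a of the native effect. Then:

Mean length = (1 − p)C + p(C + aE) = C + paE.

The measured difference is therefore paE. A 2A link brings p close to one but puts a at risk. For KLF6-2A-mCherry, a can be as low as about a third, although VP16-KLF7 functions in the same arrangement. Tracing more cells cannot restore that loss.

With untagged KLF6, a is one by definition. Mixing one part EGFP plasmid with four parts test or control plasmid, at equal total DNA, should give p of about 0.9, preserving about nine tenths of E.

These rough values rest on limited evidence from cortical neurons. In retinal cells, estimate p by immunostaining for KLF6, and approximate a from mean lengths as (linked − control)/(untagged − control).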